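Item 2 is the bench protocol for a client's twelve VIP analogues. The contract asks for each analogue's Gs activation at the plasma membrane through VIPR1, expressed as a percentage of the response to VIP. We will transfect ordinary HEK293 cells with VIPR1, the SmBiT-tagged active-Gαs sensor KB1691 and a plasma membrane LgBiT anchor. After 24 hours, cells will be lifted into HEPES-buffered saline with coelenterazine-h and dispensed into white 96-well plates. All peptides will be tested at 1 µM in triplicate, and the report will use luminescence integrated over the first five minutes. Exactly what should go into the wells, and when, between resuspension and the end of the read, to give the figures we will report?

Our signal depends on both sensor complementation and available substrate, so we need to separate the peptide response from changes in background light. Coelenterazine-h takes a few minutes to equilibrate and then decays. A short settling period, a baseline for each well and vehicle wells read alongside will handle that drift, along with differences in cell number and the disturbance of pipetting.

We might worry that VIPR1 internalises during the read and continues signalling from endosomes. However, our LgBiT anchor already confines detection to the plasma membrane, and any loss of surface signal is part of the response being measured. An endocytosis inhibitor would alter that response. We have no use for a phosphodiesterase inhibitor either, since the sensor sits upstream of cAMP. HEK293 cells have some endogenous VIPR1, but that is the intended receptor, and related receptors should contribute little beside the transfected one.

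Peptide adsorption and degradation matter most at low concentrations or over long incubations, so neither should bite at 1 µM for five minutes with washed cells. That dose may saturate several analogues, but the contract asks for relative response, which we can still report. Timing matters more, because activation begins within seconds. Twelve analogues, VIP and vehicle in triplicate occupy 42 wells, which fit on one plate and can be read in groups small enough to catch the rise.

What if some of that rise came from another G protein? VIPR1 can also activate Gq/11, which ordinary HEK293 cells contain. Vehicle subtraction would leave any such signal in, and dividing by VIP would not cancel it if analogues favoured the two pathways differently. We have been relying entirely on the sensor's selectivity.

Nothing in its description would predict a failure there. Experiments with KB1691, though few so far, indicate that it also gives a fast, brief Gq/11-dependent signal at the plasma membrane, which falls within our window. Reading VIP with and without a Gq/11 inhibitor would show its share in our cells.

To avoid reporting that as Gs, we will resuspend cells in buffer with 5 µM coelenterazine-h and 1 µM YM-254890, dispense 90 µL, and incubate for 30 minutes at 37°C. With inhibitor still present, we read a five-minute baseline, add 10 µL of 10 µM analogue, VIP or vehicle, and immediately read for five minutes. We report baseline-normalised, vehicle-subtracted integrals as percentages of inhibitor-treated VIP, with one DMSO-only VIP set for comparison.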